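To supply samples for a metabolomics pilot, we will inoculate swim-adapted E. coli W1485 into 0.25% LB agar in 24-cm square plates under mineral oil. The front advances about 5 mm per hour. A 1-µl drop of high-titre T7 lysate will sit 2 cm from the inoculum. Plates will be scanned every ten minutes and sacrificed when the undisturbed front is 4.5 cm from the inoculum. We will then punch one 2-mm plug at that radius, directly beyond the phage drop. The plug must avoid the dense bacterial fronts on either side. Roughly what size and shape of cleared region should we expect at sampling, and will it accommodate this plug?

At 5 mm per hour, the front reaches the drop after about four hours of migration and travels the remaining 2.5 cm in five more. While waiting, T7 diffuses only around a millimetre or less, and does not partition into the oil. A 1-µl drop therefore presents a patch roughly 2 to 3 mm across. Free diffusion alone would leave a small clearing well short of the sampling position.

Once adsorbed, however, the phage travels inside swimming cells. With lysis after roughly 15 to 20 minutes, an infected cell keeping pace with the front can move 1 to 2 mm before releasing progeny among growing hosts. Repeated cycles carry infection outward with the front. Phage left behind kill trailing cells, so the cleared track remains connected to the drop.

Purely radial transport widens the patch by 4.5 divided by 2, giving about 5 to 7 mm at the sampling radius. Sideways swimming and reinfection add to this. An assumed lateral spread of 0.5 to 1 mm per hour on each side adds 5 to 10 mm, for a total of roughly 1 to 2 cm. The flanking fronts could in principle close the gap, but cells entering it meet abundant phage. Resistant mutants start rare and are unlikely to rebuild a dense front within five hours.

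The plug is taken at the mouth of this gap, where clear lysed agar merges with uncolonised agar. The bacterial fronts on either side still mark its width in the final scan. Even the radial estimate alone leaves more than a millimetre on each side of a centred plug, and a few minutes of handling permits less than half a millimetre of advance.

Expect a cleared wedge opening outward from the drop, about 2.5 cm long and roughly 1 to 2 cm wide at the sampling radius. Punch the 2-mm plug on its midline as planned. The width is uncertain by about twofold, but the plug is very likely to clear both dense fronts.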